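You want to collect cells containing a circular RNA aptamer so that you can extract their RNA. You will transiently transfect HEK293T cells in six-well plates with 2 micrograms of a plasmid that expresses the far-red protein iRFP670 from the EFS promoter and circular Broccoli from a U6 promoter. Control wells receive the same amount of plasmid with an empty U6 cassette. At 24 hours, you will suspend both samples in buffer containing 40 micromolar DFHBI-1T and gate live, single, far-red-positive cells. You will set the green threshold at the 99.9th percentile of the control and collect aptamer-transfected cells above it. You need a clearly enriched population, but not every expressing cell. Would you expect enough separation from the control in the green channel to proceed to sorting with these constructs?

Fluorescent RNA aptamers are often dim in mammalian cells, largely because short linear transcripts are degraded before much can accumulate. Circularization removes the ends that exonucleases attack, and circular Broccoli made from U6 can reach micromolar concentrations. HEK293T cells also transfect readily, and 2 micrograms is an ordinary amount for these wells. The signal may still be rising at 24 hours, but I would expect the cells that received the most plasmid to be bright by then.

How much background must they overcome? Cells have their own green fluorescence, and DFHBI-1T adds a little even without an aptamer. My control contains the same dye and has undergone the same transfection, so both contributions are built into the threshold. The iRFP670 emission is far from the green channel, and the control expresses that protein too. Gating live singlets removes the dead cells and clumps most likely to masquerade as positives.

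The compact EFS promoter may give a modest far-red signal, causing me to miss weakly transfected cells. That costs yield I do not need, and because both cassettes are on one plasmid, it favors cells with more aptamer. Dye binding is reversible, but the cells sit in 40 micromolar dye until they enter the stream, and they reach the laser too quickly for appreciable washout. Any fading after collection is irrelevant to RNA extraction.

The two distributions can overlap considerably and still give me what I want. My threshold admits about one control cell in a thousand. If only 5 percent of the gated aptamer cells exceed it, background would account for roughly 2 percent of those collected. I cannot predict the positive fraction closely, but I would be surprised if it were that low, and the first minutes on the sorter will show it. I expect a clear green-positive tail and would proceed with these constructs at 24 hours, keeping the dye in both samples throughout the sort.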